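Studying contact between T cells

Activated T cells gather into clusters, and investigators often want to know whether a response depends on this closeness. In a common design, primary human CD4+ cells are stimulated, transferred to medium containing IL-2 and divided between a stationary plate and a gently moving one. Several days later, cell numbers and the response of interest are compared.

A weaker response in the moving plate does not prove contact dependence, because agitation can also reduce activation. Expect surface CD25 and ICAM-1 to decline despite the IL-2, even if growth is normal. Using identical plates, measure both on live cells at the split, near 48 hours and at each assay. Compute log2(shaken intensity / static intensity) per donor. If values are negative, attribute the response jointly to motion, contact and activation, then test contact by blocking LFA-1 without shaking. Evidence is limited and laboratories disagree, so verify the decline locally.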